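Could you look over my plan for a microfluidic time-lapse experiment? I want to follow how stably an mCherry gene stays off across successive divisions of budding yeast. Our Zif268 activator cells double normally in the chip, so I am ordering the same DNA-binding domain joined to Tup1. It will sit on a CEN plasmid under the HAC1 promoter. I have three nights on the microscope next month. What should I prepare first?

Change the order first, because you may have no colonies to load. Zif268–Tup1 can cripple growth even from HAC1 on a CEN plasmid, probably because its short recognition site brings Tup1 to genes the cell needs. Your activator never tested that risk. Order TetR–Tup1 with an SV40 nuclear localisation signal in the linker, and place four tet operators in the mCherry promoter. TetR's much longer site should give you silencing in normally growing cells. The growth evidence is only qualitative, so confirm that colonies appear within two or three days before committing your microscope nights.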